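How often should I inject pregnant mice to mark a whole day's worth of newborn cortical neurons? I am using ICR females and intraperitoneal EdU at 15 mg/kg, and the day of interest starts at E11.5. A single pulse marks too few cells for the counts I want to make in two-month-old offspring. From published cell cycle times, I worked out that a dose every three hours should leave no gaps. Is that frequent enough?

It is too frequent if you want two-month-old mice. Your calculation covers the cell cycle, but the first limit you will hit is whether the pups are born alive and nursed. At this stage, even four-hour spacing is likely to leave you with almost none.

Give your usual dose four times at six-hour intervals, for 60 mg/kg in total. Pups can be reared after that, and subplate labeling at birth is around fivefold denser than after one pulse. Include a one-pulse litter to confirm this. Wider spacing seems to miss few cells, though complete labeling is unproven.

Start with a small pilot and log stillbirths and abandoned pups, because there is no firm survival figure for this schedule. If many die, drop injections and lengthen the gaps. Nobody can promise that smaller, equally frequent doses would help, as drug effects and handling stress have not been disentangled.

Be wary of borrowing a timetable from another age. Four-hour spacing is workable from E10.5 to E11.5, at a cost of about 40% of pups, but that does not carry forward.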